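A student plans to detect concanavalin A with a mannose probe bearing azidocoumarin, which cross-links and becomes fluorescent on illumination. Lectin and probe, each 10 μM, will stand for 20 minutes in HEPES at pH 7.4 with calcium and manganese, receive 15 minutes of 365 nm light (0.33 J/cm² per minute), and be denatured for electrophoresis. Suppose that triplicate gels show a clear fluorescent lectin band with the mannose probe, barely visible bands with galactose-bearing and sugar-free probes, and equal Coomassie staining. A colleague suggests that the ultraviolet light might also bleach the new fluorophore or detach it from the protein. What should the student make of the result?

The colleague's mechanism is physically reasonable, because the aminocoumarin-type product absorbs near the wavelength used to activate the azide. The total dose is about 5 J/cm², which for a typical coumarin means roughly a few hundred excitations per molecule. With a bleaching probability of roughly one in ten thousand to one in a thousand per excitation, the loss would range from a few percent to about a third. Detachment is less likely, since nitrene insertion generally gives a stable covalent bond, and the observed label has survived both illumination and denaturation.

More importantly, either process removes signal. It could explain a missing band, but the mannose band is clear. To create the observed contrast, light would have to destroy nearly all the label from both control probes while sparing the mannose version. All three carry the same photoreactive dye and receive the same dose, so such selective destruction is implausible.

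The other possibility is that the band reflects random cross-linking or the dye sticking to a hydrophobic patch. The galactose and sugar-free probes would share that tendency, and their barely visible bands show that it is small. Equal Coomassie staining excludes unequal loading or protein loss. The pattern also fits the known specificity of concanavalin A, which binds mannose but not galactose when calcium and manganese are present. Only a fraction of the sites need be occupied at 10 μM to give a visible band.

The student should therefore conclude that the probe detects concanavalin A through mannose-dependent binding followed by covalent photolabelling. Some bleaching may have reduced the brightness, but it does not alter that conclusion. An illumination time course would be useful only for maximizing sensitivity or measuring absolute labelling yield.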